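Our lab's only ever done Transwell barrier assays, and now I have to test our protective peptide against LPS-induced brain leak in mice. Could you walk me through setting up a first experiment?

I'd start with a small pilot to establish a measurable LPS leak, then test the peptide. Sodium fluorescein is a convenient first tracer because the plate readout resembles your Transwell assay.

1. Get animal approval, including humane endpoints, and have someone experienced teach you injections and perfusion. Blood left in the brain looks like leak.
2. Pilot saline against LPS in five or six C57BL/6 mice per group, aged 8 to 12 weeks and of one sex. Try 2 mg/kg intraperitoneally on two consecutive days, one hour after lights-off under red light, collecting 24 hours after the second dose. A single dose may give little leak until it nears lethal levels, and morning dosing can weaken the leak. Results vary between labs, so confirm both leak and survival in your pilot. Stick to one serotype, such as E. coli O55:B5, and one lot, because potency varies.
3. Monitor weight, temperature and behavior, and provide softened food. Around 10% weight loss is common, and a second dose can add to it.
4. Inject fluorescein at about 100 mg/kg intravenously. After a fixed interval, say 30 minutes, collect blood under terminal anesthesia and perfuse with 20 to 30 mL of cold PBS. Intraperitoneal tracer is easier, though more variable.
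5. Weigh and homogenize one hemisphere, precipitate protein with TCA, spin, and bring the supernatant to about pH 8.5. Read at 485/525 nm against matched standards, subtracting a brain blank without tracer. Report brain content per gram relative to plasma, because LPS can slow renal clearance. Save the other hemisphere for staining.
6. Once the leak is reproducible, run saline and LPS, each with vehicle or peptide. Size groups from the pilot, expecting roughly 8 to 12. Randomize across cages, blind the analysis and stagger injections to keep timing equal.

Base the peptide dose on tolerability and plasma stability. Giving it 30 to 60 minutes before each LPS dose is a reasonable start, with repeats if it clears quickly. If it protects, add a scrambled control and measure plasma cytokines to see whether it simply dampens inflammation.

If the pilot shows no leak, check lighting, timing and LPS handling, then try three 3 mg/kg doses at 0, 6 and 24 hours, collecting at 28 hours. If protein leak is your main interest, pilot that schedule with labeled albumin instead, since the two-dose regimen may only let small molecules through.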